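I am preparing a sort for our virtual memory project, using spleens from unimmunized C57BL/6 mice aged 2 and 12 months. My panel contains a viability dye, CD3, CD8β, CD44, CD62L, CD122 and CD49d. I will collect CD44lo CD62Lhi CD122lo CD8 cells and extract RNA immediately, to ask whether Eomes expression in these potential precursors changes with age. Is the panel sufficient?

The usual virtual memory sort takes CD44hi CD122hi CD49dlo cells, which wrongly includes Ly49+ regulatory cells. These peak in middle age and seem not to need T-bet, so age or genotype comparisons require a Ly49 split. Reports vary, so check that yourself if you ever collect that gate.

You, however, are collecting CD44lo CD122lo naive cells, and the regulatory population lies outside your gate. Your panel is sufficient. Sort live singlets with consistent boundaries at both ages, confirm purity by reanalysis, and measure Eomes as planned.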